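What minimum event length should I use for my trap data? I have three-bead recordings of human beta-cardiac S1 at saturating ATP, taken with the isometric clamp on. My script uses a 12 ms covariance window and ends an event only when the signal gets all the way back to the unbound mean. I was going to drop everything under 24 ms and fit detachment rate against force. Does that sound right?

Your cutoff is fine, but another step comes first. With the clamp on, covariance can spike right up to the unbound mean while S1 stays attached, so your script may be chopping events up. The pieces that survive your cutoff would still inflate the rate.

Go through the unfiltered list and merge neighbors only when the gap is below 24 ms (twice your window) and motor-bead force doesn't return to baseline within it. The force requirement protects real quick rebindings. Then filter and measure. Inspect events near zero force, where that test tells you little.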